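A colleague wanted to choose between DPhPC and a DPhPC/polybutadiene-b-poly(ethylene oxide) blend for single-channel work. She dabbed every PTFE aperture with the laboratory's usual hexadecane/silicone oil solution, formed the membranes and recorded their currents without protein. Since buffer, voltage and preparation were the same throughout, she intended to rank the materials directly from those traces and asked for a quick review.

Treating the apertures identically does not make this ranking fair. Pure DPhPC tolerates the oil mixture, whereas the blend is reported to leak with it and to seal with hexadecane alone. Her traces may therefore reflect how well each material suits the oil. She should repeat both sets in silicone-free chambers, applying 4% v/v hexadecane in pentane and allowing two minutes for evaporation. The size of the effect is undocumented, but she can check it with several independent membranes of each composition under each pretreatment. Extra current only in silicone-treated hybrids would indicate incompatibility.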